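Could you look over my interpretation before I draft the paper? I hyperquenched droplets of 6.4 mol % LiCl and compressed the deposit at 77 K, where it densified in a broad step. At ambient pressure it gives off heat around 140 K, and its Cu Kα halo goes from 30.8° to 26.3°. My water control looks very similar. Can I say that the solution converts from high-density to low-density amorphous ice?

That sentence could mistake ordinary relaxation for polyamorphism. A salt-dominated glass becomes mobile near 140 K and loses its densification, reproducing your observations. For hyperquenched LiCl from about 6 mol % upward, that is the likelier reading. The boundary is thinly supported and labs differ, so test it.

Run water, intermediate concentrations and a concentrated reference alongside your sample. Pressure-anneal each to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench. Heat at 30 K/min just through the exotherm, avoiding crystallization, then hold at 128 K for 30 minutes, cool and reheat.

Concentrate on the first heating. A separate glass transition near 120 K supports your claim, even if reheating shows a large one near 140 K. If both heatings share the reference's large step at 140–142 K, relaxation is favored.

Cross-check with diffraction every 2 K, looking for coexisting halos or steady drift. If drift and calorimetry agree, write that the glass relaxes continuously toward its ambient-pressure structure, although a hidden sharp component remains possible.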